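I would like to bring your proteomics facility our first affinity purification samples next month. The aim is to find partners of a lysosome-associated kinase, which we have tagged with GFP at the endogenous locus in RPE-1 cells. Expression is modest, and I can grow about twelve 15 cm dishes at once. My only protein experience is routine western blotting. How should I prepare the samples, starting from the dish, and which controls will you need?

I'd use GFP nanobody magnetic beads, with four independently grown replicates each of tagged and untagged parental cells. Start with six dishes of each per harvest. Parental cells are the essential control, and lysosome-targeted GFP at a similar level helps exclude bystanders.

1. Rinse nearly confluent dishes twice with ice-cold PBS, scrape, pellet and snap-freeze, so you can process everything together.
2. Lyse each pellet for 30 minutes on ice in 1 ml of 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors.
3. Spin at 16,000 g for 10 minutes at 4 °C, then equalise the supernatants by BCA assay.
4. Rotate with 25 µl of bead slurry for an hour at 4 °C.
5. Wash three times in lysis buffer and three times without detergent, which interferes with mass spectrometry. Change tubes at the last wash.
6. Remove the liquid and freeze the beads for digestion, confirming the handover with us beforehand.

Do a pilot first, blotting input, pellet, flow-through and beads, and send us the image. You want most of the kinase extracted and captured. Wear gloves and use clean buffers to limit keratin.

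If a known partner is lost, try 0.3% CHAPS or 1% digitonin. For transient partners, TurboID is the better fallback.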